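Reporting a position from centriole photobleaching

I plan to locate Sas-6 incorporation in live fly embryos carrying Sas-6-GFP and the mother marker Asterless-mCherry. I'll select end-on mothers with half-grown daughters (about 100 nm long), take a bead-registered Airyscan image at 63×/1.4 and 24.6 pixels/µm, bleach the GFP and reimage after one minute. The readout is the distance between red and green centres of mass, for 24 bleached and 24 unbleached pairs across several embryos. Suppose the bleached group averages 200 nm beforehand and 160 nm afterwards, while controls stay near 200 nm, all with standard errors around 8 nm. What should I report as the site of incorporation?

Reading a centroid as the daughter's position assumes that the green signal belongs to the daughter. That suits vertebrate centrioles, whose mothers lose their cartwheels, but fly mothers retain Sas-6. Any maternal GFP would pull the initial centroid inward, however, so bleaching it would shift the reading outward. It cannot explain the observed inward shift.

Recovery on the mother could mislead. Distal addition at roughly 250 nm would read as 160 nm if about a third of the recovered signal came from the mother. Sas-6 is stably built into the mother's cartwheel, so that much exchange within a minute is unlikely.

The shift is also below optical resolution and only about one pixel, but centroids can be located much more finely than objects can be resolved. The 40 nm change is roughly 3.5 times its standard error, and the steady controls argue against drift or tilting.

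A 100 nm daughter centred near 200 nm spans roughly 150 to 250 nm. Distal addition predicts about 250 nm, uniform incorporation about 200 nm, and proximal addition just over 150 nm. The report should therefore place Sas-6 incorporation at the daughter's proximal end, next to the mother, with the new signal centred about 160 nm from the mother's centre.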